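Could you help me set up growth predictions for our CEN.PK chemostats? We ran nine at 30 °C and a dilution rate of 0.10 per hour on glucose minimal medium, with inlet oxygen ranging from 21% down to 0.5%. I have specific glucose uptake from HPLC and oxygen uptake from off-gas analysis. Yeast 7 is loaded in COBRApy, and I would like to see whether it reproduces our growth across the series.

First close one reaction for all nine cultures:

`model.reactions.get_by_id("r_1117").bounds = (0, 0)`

This mitochondrial aspartate transport step lacks known literature support and permits a loop that probably provides energy without respiration. Even with both uptakes constrained, it inflates growth at high glucose-to-oxygen ratios, so a good fit at 21% oxygen would give false reassurance.

Next, fix r_1714 and r_1992 at the negatives of your glucose and oxygen uptakes. Maximize growth, repeat with the original r_1117 bounds, and plot each prediction minus 0.10 against the glucose-to-oxygen uptake ratio. Closing the reaction should lower the oxygen-starved points and barely move the others.

If those points stay high, run `cobra.flux_analysis.pfba(model)` on the worst one to minimize total flux at optimal growth. Trace internal fluxes far above glucose uptake, along with oversized exchanges. Check the loop's reactions against their proteins' documented functions, and close unsupported ones individually, rerunning all nine each time.

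Leave ATP maintenance until last, because it cannot repair the network. Judge the fit by residuals, since your measured growth is constant.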